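Spinning down culture fluid is meant to show whether cells have released non-infectious virus-like particles. The amount of structural protein in the pellet serves as the score. However, a mutant that builds no recognisable particles can score well, probably because clumped protein on shed membrane also sinks.

Weighing single cells is meant to track biosynthesis. On entering mitosis, cells also swell, and the ions they possibly take up would register as growth. Both methods respond to more than their intended target, and so overstate it.

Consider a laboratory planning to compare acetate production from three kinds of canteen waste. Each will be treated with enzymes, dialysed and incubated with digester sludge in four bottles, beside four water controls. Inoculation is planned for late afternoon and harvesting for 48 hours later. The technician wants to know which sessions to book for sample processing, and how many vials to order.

Acetate at harvest is an equally undiscriminating score. Newly formed acid corresponds to true particles or biosynthesis, and acid imported with the waste to the debris or ions. Since dialysed food digests can bring acids into stool cultures, the same should be suspected with sludge. A harvest-only schedule could then favour whichever waste was sourest to begin with.

The timetable must include a session on the first afternoon. Sample all sixteen bottles immediately after inoculation, centrifuge promptly and freeze the supernatants. The next morning is too late, as acetate may already have been made or consumed. Order at least 32 vials. Compare each waste with the control at time zero to test the suspicion, then report each bottle's change over 48 hours, less the mean change in the controls.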